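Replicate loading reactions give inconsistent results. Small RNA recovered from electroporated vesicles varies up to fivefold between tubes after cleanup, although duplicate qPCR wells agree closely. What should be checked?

Check recovery through cleanup and extraction first. Close qPCR duplicates only clear the final step, and uneven loss of pellets, beads or RNA can easily produce a fivefold spread. Add a fixed spike such as cel-miR-39 after the lysis reagent, use glycogen or the kit's carrier, and measure particles or a vesicle marker after cleanup. If the target tracks the spike, the problem is extraction or reverse transcription. If it tracks vesicle recovery, standardise the washes and use low-binding tubes.

The next suspect is RNA precipitation during the pulse, which is erratic with aluminium electrodes and can masquerade as loading. Pulse RNA without vesicles and process it identically. If that gives substantial signal, try 1 mM EDTA and a lower voltage.

Residual free RNA is also plausible, because a tiny carryover can exceed the loaded amount. Scatter among unpulsed controls points to this. Add a timed nuclease digestion, with enough magnesium if the enzyme needs it, and change tubes at the last wash.

The quickest way to locate the problem is to pool several pulsed reactions, mix well and split them before cleanup. Persistent scatter is downstream of the pulse. If it disappears, use one master mix, fresh cuvettes and identical volumes and temperatures, and record the time constant or delivered voltage for each tube.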